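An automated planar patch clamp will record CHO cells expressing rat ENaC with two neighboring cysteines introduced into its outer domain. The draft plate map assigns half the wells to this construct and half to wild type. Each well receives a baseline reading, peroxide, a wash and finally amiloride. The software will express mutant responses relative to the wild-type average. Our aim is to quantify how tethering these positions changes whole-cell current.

No well contains a channel with just one engineered cysteine. Peroxide can inhibit strongly through such a thiol, beyond rescue by DTT, and the software would count that loss as tethering.

We will therefore add both single mutants and program separate wells for all four constructs: 1 µM copper sulfate for about 40 seconds, washout, then 10 mM DTT for one minute. Copper can link a pair while sparing controls, although evidence covers just one site. Whichever reagent disturbs our control wells least will supply the estimate, provided the double mutant's change outlasts washout and reverses with DTT.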